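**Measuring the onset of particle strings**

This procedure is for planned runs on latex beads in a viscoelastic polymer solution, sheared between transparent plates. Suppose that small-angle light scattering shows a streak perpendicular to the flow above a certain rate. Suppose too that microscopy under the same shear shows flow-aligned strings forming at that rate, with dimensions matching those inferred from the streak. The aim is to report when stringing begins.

1. Compare the two records. Cell optics can create similar streaks as a plate turns, which matters when scattering is the only evidence. Here, microscopy independently shows strings of matching size and onset.
2. Calculate intensity against azimuth over one fixed scattering-vector band. Retain every angle, since masking the streak would discard the strings' signal.
3. Plot the ratio of perpendicular to parallel intensity against shear rate. Report its first reproducible rise above the resting value as the onset of stringing.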